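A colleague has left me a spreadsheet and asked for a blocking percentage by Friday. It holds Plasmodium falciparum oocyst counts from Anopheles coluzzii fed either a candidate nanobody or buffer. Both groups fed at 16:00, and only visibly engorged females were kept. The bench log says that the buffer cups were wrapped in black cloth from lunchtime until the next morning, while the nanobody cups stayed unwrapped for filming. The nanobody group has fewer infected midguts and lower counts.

A quick percentage would credit the nanobody with whatever the cloth contributed. Mosquitoes darkened around feeding develop more frequent and heavier infections, even when feeding time and meal size match. Only the controls were wrapped, so I cannot disentangle lighting from treatment in this spreadsheet.

I will report that blocking remains unconfirmed and request new feeds. Both groups must spend three hours in the dark beforehand, feed beneath foil, and remain in opaque containers for roughly 18 hours before normal lighting resumes. Only then will I calculate 100 × (1 − nanobody/buffer).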